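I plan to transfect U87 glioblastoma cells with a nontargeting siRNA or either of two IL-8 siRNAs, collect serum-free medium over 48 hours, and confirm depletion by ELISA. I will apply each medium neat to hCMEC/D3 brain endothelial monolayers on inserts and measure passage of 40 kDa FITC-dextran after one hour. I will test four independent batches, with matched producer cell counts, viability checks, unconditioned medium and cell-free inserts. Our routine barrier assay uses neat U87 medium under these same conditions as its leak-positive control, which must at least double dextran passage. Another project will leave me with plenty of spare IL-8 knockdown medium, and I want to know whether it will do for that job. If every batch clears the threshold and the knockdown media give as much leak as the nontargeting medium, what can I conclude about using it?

U87 cells secrete a lot of IL-8, plausibly tens of nanograms per milliliter over 48 hours. Even a 90% knockdown could leave enough to act on the endothelium, and the medium will still contain VEGF and other permeability factors. Neat medium may also drive the response to its ceiling. Equal leak therefore wouldn't show that IL-8 is irrelevant, or that the media would be equally potent when diluted. But the job needs neither claim. The positive control only has to at least double dextran passage when used neat for one hour, and that is exactly what I'm testing.

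Could it pass for a misleading reason? Serum withdrawal might loosen the monolayer, but the unconditioned medium accounts for that. hCMEC/D3 barriers are fairly leaky to begin with, so a treated monolayer might approach the passage through a bare filter. The cell-free inserts will show how close I am. Such a ceiling could hide differences among the media, but it couldn't create a doubling over baseline. Matched producer counts and viability checks make unequal cell numbers or cell death unlikely explanations.

Some siRNA or transfection lipid may carry over. One hour is too short for silencing to change endothelial protein levels appreciably. A direct lipid effect is conceivable, and the nontargeting medium would share it, but ordinary U87 medium already produces the required leak. For carryover to be the real cause, transfection would have to remove that activity and replace it with another across all three siRNAs, without showing up as toxicity. That seems remote.

Four independent batches, each with two IL-8 siRNAs, won't establish a precise failure rate, but consistent passes are reasonable evidence for a control reagent. The doubling criterion also applies every time the assay runs, so an occasional weak batch would show itself as a failed control.

If the results come out as described, I can be confident that the knockdown medium works as the leak-positive control under our routine conditions. I'll use the spare medium for that.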